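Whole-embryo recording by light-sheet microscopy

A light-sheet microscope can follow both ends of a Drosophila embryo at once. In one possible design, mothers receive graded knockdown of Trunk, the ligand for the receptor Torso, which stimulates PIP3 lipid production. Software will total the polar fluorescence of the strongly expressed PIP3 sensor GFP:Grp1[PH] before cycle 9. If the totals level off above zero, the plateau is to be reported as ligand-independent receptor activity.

In early fly embryos, this highly expressed sensor shows polar enrichment without any maternal Torso. Should that carry over to Trunk knockdown, the plateau would be mistaken for receptor activity.

First record wild-type and maternal torso mutant embryos side-on with matched acquisition. If mutant poles stay bright, introduce a membrane marker and lower PI3K, which synthesizes PIP3. Read a fall against the marker as evidence for PIP3, and normalize if the marker is similarly polar. Failing both, try weaker expression. Attribute no signal to Torso that the receptor mutants also show.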